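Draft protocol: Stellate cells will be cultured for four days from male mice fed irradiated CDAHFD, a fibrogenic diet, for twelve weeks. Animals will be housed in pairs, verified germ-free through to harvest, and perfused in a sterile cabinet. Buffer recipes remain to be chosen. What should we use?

Comments: Culturing an injured organ raises the question of microbes already inside it, which clean handling cannot exclude. In conventional mice this diet can give repeatedly contaminated preparations, probably from gut flora, so antibiotics are added from digestion onward. That requires an animal with live bacteria in it. Germ-free mice have none, and ordinary sterile buffers will do.

1. Flush with EGTA solution, then digest, starting at 375 U/mL collagenase I and 2 U/mL dispase.
2. Spin at 600 g for 15 minutes and remove the fat.
3. Wash in plain sterile PBS and separate on Nycodenz.
4. Resuspend gently, as any enlarged, droplet-rich cells may be fragile, and plate with normal aseptic technique.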